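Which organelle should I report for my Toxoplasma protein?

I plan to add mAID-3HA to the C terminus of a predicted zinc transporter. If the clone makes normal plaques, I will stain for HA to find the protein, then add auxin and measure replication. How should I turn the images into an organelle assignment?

Most people would co-stain that clone with organelle markers, but this locates only the fusion. One putative Toxoplasma transporter appears misplaced with a degron despite normal growth, at a terminus that tolerates small tags. Why, and how commonly this happens, is unknown.

Make a separate small-epitope knock-in, such as 3xTy. Image it beside your untreated clone at matched stages, with markers and a long exposure. If they disagree, provisionally report the small tag's location. Keep the degron for depletion once degron-free rescue and an independent knockdown confirm its phenotype.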